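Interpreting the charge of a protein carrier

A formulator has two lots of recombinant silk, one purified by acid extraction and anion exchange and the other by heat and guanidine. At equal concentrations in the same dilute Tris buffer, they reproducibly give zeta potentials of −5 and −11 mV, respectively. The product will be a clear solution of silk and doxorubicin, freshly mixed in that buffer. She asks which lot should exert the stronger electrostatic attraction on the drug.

Such readings arise when an electric field moves dissolved protein through a buffer and the instrument converts its mobility into a potential. They describe the material in the state in which it was measured.

That limit matters when silk is subsequently salted out into spheres. Assembly can change the exposed surface, allowing a less negative, acid-extracted stock to become the more negative particle and load more cationic drug. Predictions must then come from the spheres themselves.

Here the silk remains dissolved in the measurement buffer, so there is no assembly step to reverse the order. The ordinary interpretation holds, and the lot at −11 mV should attract positively charged doxorubicin more strongly.

The formulator can start with that lot and proceed to a routine binding assay, such as equilibrium dialysis. Subtracting the free drug concentration from the total in the protein compartment, then dividing by the protein concentration, gives drug bound per unit mass. This value also includes hydrophobic binding, which zeta potential does not report.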